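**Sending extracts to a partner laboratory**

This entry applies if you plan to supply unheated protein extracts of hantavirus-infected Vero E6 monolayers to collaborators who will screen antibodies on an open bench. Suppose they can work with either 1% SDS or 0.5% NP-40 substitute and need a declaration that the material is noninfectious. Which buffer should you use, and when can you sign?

1. **Start with 0.5% NP-40 substitute.** It leaves no detectable Tula, Andes or Hantaan virus in these monolayers under the conditions below. Unheated SDS, though harsher, can leave them infectious.
2. **Drain each well and add 100 µl for 30 minutes at room temperature.** This is for about 240,000 cells at infection. Larger loads and complete buffers may behave differently.
3. **Test your exact protocol on the heaviest infected sample, in triplicate.** Results on free virus cannot support a declaration about cells.
4. **Dilute the reagent about 25,000-fold through two 100-kDa ultrafiltrations.** Carryover might suppress virus growth.
5. **Culture the retained material on fresh cells for 7–9 days, assay the supernatant by immuno-plaque, and passage negatives.** This lets rare survivors multiply. Set aside over two weeks.
6. **Require growth from PBS-treated infected cells and from processed uninfected lysate spiked with a little virus.** These show that the test can find survivors.
7. **Hold the batch in containment meanwhile.** It counts as infectious until validated. Reject the protocol if any treated replicate yields virus, and sign only after a pass and biosafety approval.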